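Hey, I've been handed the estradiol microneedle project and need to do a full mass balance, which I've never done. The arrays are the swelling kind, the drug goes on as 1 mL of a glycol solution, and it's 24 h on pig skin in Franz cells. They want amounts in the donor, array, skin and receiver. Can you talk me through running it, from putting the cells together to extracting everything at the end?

Aim for 90 to 110% recovery. First, check extraction using spiked skin and arrays, and pilot a cell to confirm the arrays stay inserted and swell. Neat glycols may leave them glassy, so they rely on water from the skin.

1. Fill the cells with degassed PBS containing a solubiliser, such as 1 to 2% hydroxypropyl-β-cyclodextrin. Estradiol solubility should be tenfold above your highest expected concentration.
2. Press the array into blotted, dermatomed skin on a firm support for 30 seconds. Surround it with a spacer ring (try 0.5 mm) for swelling room, and cover with a rigid, open steel grid. Under liquid, a loose weight can let the needles lift out and deliver nothing.
3. Fit the donor, clamp the whole stack, clear bubbles and stir, with the skin at 32 °C. Add the dose by mass over the grid, and seal. Assay the dosing solution too.
4. Sample 300 µL at 0.25, 1, 2, 4, 6, 8 and 24 hours, replacing it each time.
5. Before unclamping, collect the donor liquid. Rinse the chamber, grid, array and skin surface with receiver fluid, then rinse the detached hardware, including the spacer, with methanol. Pool these and make up to volume.
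6. Check the needles are swollen and embedded. Chop the array, swell it in water, add an equal volume of methanol and sonicate for 30 minutes.
7. Mince the skin, including the clamped rim, and homogenise in 5 mL methanol.
8. Centrifuge both, re-extract until little more appears, and assay by HPLC.

Sum all four compartments, including withdrawn samples. Run six cells plus a drug-free blank. If recovery is low, re-extract the array and rinse the seals first.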